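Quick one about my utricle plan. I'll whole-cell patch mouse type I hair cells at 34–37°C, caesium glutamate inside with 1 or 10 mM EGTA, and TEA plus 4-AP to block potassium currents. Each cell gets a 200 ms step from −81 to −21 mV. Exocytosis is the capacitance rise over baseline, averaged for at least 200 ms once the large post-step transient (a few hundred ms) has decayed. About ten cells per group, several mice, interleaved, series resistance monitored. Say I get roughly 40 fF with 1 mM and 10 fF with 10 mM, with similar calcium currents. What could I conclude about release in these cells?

The obvious reading is that most release depends on calcium that EGTA can intercept, since the response falls by 75% with similar calcium entry. The post-step transient could undo that if it leaked into your measurement, but you wait for it to decay, and any remnant should be similar in both groups, making it an unlikely source of a 30 fF difference. So the reading holds. EGTA binds calcium slowly, which suggests that much of the release over 200 ms involves vesicles loosely coupled to the channels, or recruited by spreading calcium. The surviving 10 fF, roughly 250 vesicles, is consistent with a small, tightly coupled pool.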